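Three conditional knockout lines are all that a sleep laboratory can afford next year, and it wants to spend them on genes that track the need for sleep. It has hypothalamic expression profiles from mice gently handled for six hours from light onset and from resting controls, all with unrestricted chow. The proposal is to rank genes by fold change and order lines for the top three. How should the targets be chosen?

The choice depends on what produces each fold change. As a working approximation, write a gene's log expression in deprived mice as

D = C + S + E + H,

where C is the resting level, S the sleep-loss response, E the response to feeding and energy balance, and H the response to handling. Ranking D − C ranks S + E + H. Since deprived mice can shed roughly 5% of their weight with food present, a knockout could be spent on a hunger gene.

Expression alone cannot reveal E. Repeat the procedure, measuring both groups' intake net of spillage. Subtract from each mouse's final weight its average at collection time on two baseline days. This local check is essential because laboratories disagree, with intake ranging from flat to more than double.

If eating increases, remove that contribution by matching intake or withholding food from both groups. Expenditure may still exceed intake, so examine weight regardless.

If weight falls, pair-feeding cannot cancel E, because equal meals leave expenditure unequal. We need a deficit without sleep loss. Alongside fed deprived and fed resting mice, run undisturbed mice without chow for the same six hours. Their expression is F = C + E′, giving

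D − F = S + H + (E − E′).

To bring E′ near E, pilot and adjust the restriction until weight losses agree. To check that F contains no S, record sleep. Keep all groups in home cages with water, and sample at one circadian time without refeeding, since rebound meals would change E.

We can also shrink E directly. Fit baseline hourly intake = a + b × minutes awake, and total predicted minus observed intake across deprivation to approximate the missing food. Consider supplementing additional deprived mice, with diet-matched sleepers, and confirm that their weight is preserved.

Choose knockouts among genes for which both D − C and D − F are convincing, preferably ones that withstand supplementation. They remain candidates, since these controls are unvalidated and H never cancels. Measure corticosterone, remembering that fasting raises it too.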